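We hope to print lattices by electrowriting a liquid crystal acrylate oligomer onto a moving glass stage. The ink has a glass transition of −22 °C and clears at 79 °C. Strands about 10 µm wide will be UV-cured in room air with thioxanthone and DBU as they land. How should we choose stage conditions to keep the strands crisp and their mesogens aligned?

Your pattern will exist as a liquid until chemistry makes it permanent. In that circumstance, the temperature that minimizes flow needn't minimize distortion, because a colder material also generally takes longer to react.

Your strands will spread and lose orientation for as long as oxygen-inhibited crosslinking leaves them ungelled. A cool stage could thus blur the lattice, and you might mistake that for the printer's resolution limit.

Related electrospun fibers can come out better defined and better aligned on a collector near 50 °C, probably through quicker gelation. The evidence is slim and doesn't cover printing, so test it. Print one lattice with the glass surface at about 50 °C and another unheated, matching speed and illumination. Wash both in dichloromethane, then assess strand shape by electron microscopy and alignment by polarized microscopy. If both blur, try a faster cure before you try chilling.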